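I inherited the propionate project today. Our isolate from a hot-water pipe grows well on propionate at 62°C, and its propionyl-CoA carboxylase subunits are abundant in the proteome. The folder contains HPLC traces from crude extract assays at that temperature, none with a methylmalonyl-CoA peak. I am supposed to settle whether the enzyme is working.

I can't call it inactive yet. Hot extract could be hydrolyzing the product straight to methylmalonate, which these traces cannot show, without any succinate ever forming. That acid is what I should seek first.

I'll repeat the incubation with [¹³C]bicarbonate, dry under nitrogen without hot acid, and silylate with MTBSTFA for GC-MS. At methylmalonate's retention time, I want m/z 290 minus about 0.24 times m/z 289 to climb over ten minutes, and only with ATP and propionyl-CoA present. Spiking methylmalonyl-CoA into hot extract will test my explanation.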